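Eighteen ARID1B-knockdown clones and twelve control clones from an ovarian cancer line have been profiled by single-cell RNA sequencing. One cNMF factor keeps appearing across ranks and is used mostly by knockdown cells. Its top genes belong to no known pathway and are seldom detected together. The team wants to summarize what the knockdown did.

Factorization can group genes that different cells activate separately.

**1. What could discarding this factor conceal?**

It could conceal that the knockdown made cells more unlike one another.

**2. What would reveal that?**

Refit after permuting every gene independently. Ask whether high-usage cells are less similar, and usage better predicts spread within clones, than for the shuffled factors. Exclude depth effects and seek corroboration from ATAC entropy.

**3. What should the summary say if everything agrees?**

It should describe a variability axis without a shared state. Precedent is slim, so repeat the tests in another line, allowing for different genes.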